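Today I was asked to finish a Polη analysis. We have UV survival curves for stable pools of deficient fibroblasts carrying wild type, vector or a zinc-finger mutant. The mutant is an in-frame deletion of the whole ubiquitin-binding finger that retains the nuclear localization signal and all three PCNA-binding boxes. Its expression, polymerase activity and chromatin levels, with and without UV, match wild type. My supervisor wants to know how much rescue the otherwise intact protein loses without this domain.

A quick calculation would overstate the finger's importance if the mutant carried a damaged domain that caused trouble of its own. That can happen with Polη point mutants, which may accumulate poorly on chromatin and rescue worse than a protein missing the domain.

Our construct, though, has no finger left to misbehave, and it reaches chromatin normally. Its core activity is intact, and it keeps its localization signal and PCNA-binding boxes, so I have no lost motif to replace. The ordinary three-way comparison is right.

I will read the dose leaving 37% survival from each curve and calculate (wild type − deletion)/(wild type − vector). Zero means that rescue is fully retained, and one means that it is all lost. I will do this within each independent experiment and report the mean and spread.

I will describe the result as the cost of removing the finger from otherwise intact Polη under our assay conditions. That answers my supervisor's question, and I can finish today without any cloning.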